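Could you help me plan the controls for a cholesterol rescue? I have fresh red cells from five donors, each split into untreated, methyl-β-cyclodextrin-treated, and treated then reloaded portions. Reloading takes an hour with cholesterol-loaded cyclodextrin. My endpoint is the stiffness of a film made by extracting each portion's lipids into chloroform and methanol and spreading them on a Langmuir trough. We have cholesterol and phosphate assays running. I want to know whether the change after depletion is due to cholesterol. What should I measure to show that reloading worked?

Your two assays are the right check. They would fall short if you were testing the deformability of intact cells, because reloaded cells can regain all their cholesterol without regaining the cholesterol-enriched domains at their rim. That experiment needs live imaging. You, however, dissolve the lipids before measuring anything. Extraction erases their arrangement in every portion alike, so under fixed trough conditions the film depends on what the extract contains.

Here is how I would proceed.

1. Set an acceptable range for the cholesterol-to-phospholipid ratio in advance, using replicate extractions of untreated cells.
2. Give all three portions the same incubation times and washes. Wash thoroughly after reloading, since leftover carrier would contribute cholesterol that never entered the cells.
3. Extract equal numbers of cells with the same solvent batch, and include a blank without cells. Keep the extracts cold in glass under nitrogen to limit oxidation.
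4. Measure cholesterol and lipid phosphorus in each extract, then divide moles of cholesterol by moles of phospholipid. Check phospholipid recovery per cell too, because losses would distort the ratio.
5. Confirm that depletion lowered the ratio. Accept reloading when it returns to that donor's untreated range, and adjust the dose or time if it falls short or overshoots.
6. Spread equal amounts of phospholipid, let the solvent evaporate, and compress at a fixed speed and temperature on the same buffer.
7. Calculate the compression modulus as −A × (dπ/dA), where A is film area and π is surface pressure. Compare portions at the same pressure within each donor, treating donors as your replicates.

If the ratio and modulus both return to baseline, you have good support for attributing the change to cholesterol. If only the ratio returns, look for contamination, oxidation or loss of another lipid.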